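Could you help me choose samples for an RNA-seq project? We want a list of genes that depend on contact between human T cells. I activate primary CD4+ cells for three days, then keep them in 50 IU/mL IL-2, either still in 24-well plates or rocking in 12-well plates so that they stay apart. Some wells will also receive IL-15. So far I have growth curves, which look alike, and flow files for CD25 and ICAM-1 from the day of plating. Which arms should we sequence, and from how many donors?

Surface CD25 and ICAM-1 on activated CD4+ T cells can fall under gentle agitation, even with IL-2 supplied. Expect your rocked cells to be less activated, which could fill your contact list with ordinary activation genes. Neither similar growth nor staining at plating rules this out, so measure the baseline before sequencing.

1. Run a pilot. Activate each donor's cells as one batch, then divide them among identical plates at equal volume and density. Wider wells can reduce contact by themselves, so if rocking needs 12-well plates, add a still 12-well plate.

2. Set up four arms: still and rocked, each with and without IL-15.

3. Stain both markers at the split, at about 48 hours and at every RNA harvest. Record intensity across all live single cells along with percent positive, since cells can dim without leaving the positive gate.

4. For each donor and marker, calculate d = log2(rocked intensity / still intensity) without IL-15. Expect negative values. The evidence is thin and results vary between labs, so let the pilot show whether this holds for you. No general effect size exists. Use the mean and spread of d to choose donor numbers for the marker comparison, and assess sequencing power separately.

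5. Calculate log2(IL-15 / untreated) separately for still and rocked cells, and compare within donors. Rocked cells can still raise both markers, but a still control could conceal the rise.

6. Verify that rocking reduced clusters and preserved viability.

7. Add still wells with an LFA-1 blocking antibody, alongside an isotype control, to limit contact without motion. Stain these too.

Sequence the four matched arms and the antibody pair. If the markers fall, describe the rocked-versus-still list as the combined result of agitation, contact and activation state. Genes that also shift under blockade are your better candidates for contact dependence.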